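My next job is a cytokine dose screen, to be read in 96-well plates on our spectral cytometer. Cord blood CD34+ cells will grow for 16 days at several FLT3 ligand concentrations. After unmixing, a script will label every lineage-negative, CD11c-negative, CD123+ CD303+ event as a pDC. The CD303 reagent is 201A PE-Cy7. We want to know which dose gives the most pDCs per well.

Unmixing tells me which dye is on a cell, but it can't tell me why the antibody stuck. In this culture system, poorly blocked CD123-intermediate cells pick up CD303 antibody largely nonspecifically. The script would count them, and a dose that favors those cells could win the screen. A fluorescence-minus-one well won't warn me, since it lacks the antibody responsible.

So I need five pilot wells from one harvest: unblocked, our current block, human IgG, TruStain FcX, and the last two together. The combination takes 2.5 µL of each in a final 50 µL, for 15 minutes at room temperature, with antibodies added straight afterward and no wash between. I should titrate our IgG because stocks differ.

I'll inspect CD303 by hand in the intermediate and high CD123 populations separately. I expect the combination to remove nearly all of the intermediate signal and leave the high cells positive. Once I see that pattern, every plate gets that block, and the script will treat the cells that went dark as CD303-negative.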